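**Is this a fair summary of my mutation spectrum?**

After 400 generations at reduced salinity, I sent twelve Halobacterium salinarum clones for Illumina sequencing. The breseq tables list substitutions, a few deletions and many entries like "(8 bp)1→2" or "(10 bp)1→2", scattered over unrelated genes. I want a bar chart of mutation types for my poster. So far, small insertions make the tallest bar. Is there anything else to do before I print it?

**Best answer**

Move those 8 and 10 bp duplications into a bar labelled "probable insertion sequence (IS) insertions". Halobacterium has active elements that duplicate about 8–11 bp on landing. Short reads cannot span an element, and breseq can list just the duplication when the real structure is target, element, target, roughly a kilobase longer.

Some calls may be true tandem duplications, and how many is unknown. Look for clipped reads entering opposite element ends from the two flanks, or run flanking PCR beside the ancestor, expecting an extra 0.5–2 kb. Mark unchecked sites as inferred.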